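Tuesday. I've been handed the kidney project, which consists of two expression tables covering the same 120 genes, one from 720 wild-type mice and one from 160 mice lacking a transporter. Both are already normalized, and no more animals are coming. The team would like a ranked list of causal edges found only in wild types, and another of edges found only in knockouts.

I should bootstrap both genotypes at full size for the wild-type list, and shrink the wild types only for the knockout list. Writing f for the proportion of refitted graphs containing an edge, my first score is f(WT bootstrap) − f(KO bootstrap). My second is f(KO bootstrap) − f(WT subsets), repeatedly picking 160 without replacement.

I'm tempted to match everywhere, since faint shared edges will masquerade as wild-type-specific. But I'd probably erase more truth than error. For knockout edges, matching sacrifices no knockout information and should preserve or raise AUROC. I'll confirm that on simulated networks at our sizes.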